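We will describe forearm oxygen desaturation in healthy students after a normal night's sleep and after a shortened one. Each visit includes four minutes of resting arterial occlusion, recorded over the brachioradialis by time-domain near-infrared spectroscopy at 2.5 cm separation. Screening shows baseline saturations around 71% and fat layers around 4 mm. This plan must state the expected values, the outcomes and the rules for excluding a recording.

**Expected values.** We will use reference values from a similar instrument, geometry and muscle. We therefore anticipate a first-minute fall near 4 percentage points per minute, with roughly half of participants between 3 and 5. If the slope holds, the minimum will be about 71 − 4 × 4 = 55%.

We will not take this expectation from oxygen consumption or continuous-wave oximetry, which can suggest slopes about 2.5 times too steep. Reported saturation depends on the sampled tissue and the algorithm, and deeper sensitivity does not guarantee a faster decline. Because the reference values rest on one time-domain design, we will update them from pilot recordings before the main visits.

**Outcomes.** Desaturation will be fitted over the first 60 seconds, and reoxygenation from release to the baseline crossing. We will analyse within-person differences, keeping the device and probe site fixed and recording fat thickness.

**Exclusions.** An occlusion will be rejected if the finger pulse persists during inflation. A shallow slope alone will not justify exclusion.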